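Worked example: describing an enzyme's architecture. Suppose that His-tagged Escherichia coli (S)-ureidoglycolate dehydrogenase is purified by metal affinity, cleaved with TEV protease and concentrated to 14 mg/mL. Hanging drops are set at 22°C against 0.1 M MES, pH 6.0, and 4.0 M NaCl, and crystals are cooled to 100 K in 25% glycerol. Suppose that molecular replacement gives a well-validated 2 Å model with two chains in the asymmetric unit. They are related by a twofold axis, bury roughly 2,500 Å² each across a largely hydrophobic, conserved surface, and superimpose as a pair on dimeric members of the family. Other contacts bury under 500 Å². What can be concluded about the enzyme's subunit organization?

My first thought is that two chains in an asymmetric unit do not by themselves establish a dimer, so I need to judge the interface. The usual criteria of buried area, chemical character and conservation were worked out on soluble, folded proteins forming stable complexes. They assume intact chains, a contact made by native sequence, and a clear difference between that contact and ordinary packing. This is a soluble bacterial enzyme with its tag removed and a well-validated 2 Å model, so it fits those assumptions well.

I do wonder whether 4.0 M NaCl and 14 mg/mL protein could have pushed monomers together, since high salt strengthens hydrophobic association. For that to change my answer, though, packing would have to explain about 2,500 Å² per chain. Lattice contacts typically bury a few hundred square ångströms and only occasionally exceed a thousand, and the other contacts here, all under 500 Å², show what packing looks like in this crystal. An accidental contact would also have no reason to use a conserved surface or reproduce the arrangement of dimeric relatives. A free monomer would have to leave that large hydrophobic patch exposed to water. Taken together, these points make a crystallization artefact very unlikely.

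Could I be missing a larger assembly, such as a tetramer generated by crystal symmetry? That would need a second substantial interface, and none of the remaining contacts is a convincing candidate. Salt could disrupt a weak electrostatic association, but nothing here suggests one.

I conclude that the enzyme is a homodimer with twofold symmetry, that the pair in the asymmetric unit is the biological assembly, and that it shares its family's subunit arrangement. The structure does not give a dissociation constant or prove that catalysis requires dimerization. Size-exclusion chromatography with light scattering should show twice the monomer mass, but the assignment is well supported without it.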